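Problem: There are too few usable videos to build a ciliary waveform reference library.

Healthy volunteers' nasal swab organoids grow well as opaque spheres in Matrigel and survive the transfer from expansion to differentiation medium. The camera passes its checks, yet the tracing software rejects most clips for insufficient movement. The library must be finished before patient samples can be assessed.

Likely cause: Nasal organoids tend to remain solid, and without a cavity they develop few visible motile cilia.

Remedy: Hollow out a fresh batch before differentiating it. Use Advanced DMEM/F-12 with just 1% each of HEPES, GlutaMAX and penicillin/streptomycin for four days, replacing it after two. Omit growth factors and inhibitors. Once lumens have widened, supply complete PneumaCult-ALI containing 10 µM DAPT every 48 hours, and film after 6–10 days.

Check: Success is inconsistent across laboratories, so count beating organoids with and without pretreatment before adopting it.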